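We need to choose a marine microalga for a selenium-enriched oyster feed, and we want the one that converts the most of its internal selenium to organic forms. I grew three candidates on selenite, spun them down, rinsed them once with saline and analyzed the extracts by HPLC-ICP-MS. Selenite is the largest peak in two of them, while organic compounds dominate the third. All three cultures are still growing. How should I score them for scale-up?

Harvest again before ranking. Saline can leave selenite on cell surfaces, so a sticky strain can pass for a poor converter. Give each candidate three cold centrifugal washes, each in isotonic saline containing 25 mM sodium phosphate at pH 7.5, to strip more external selenite while keeping most organic selenium.

Your strains may respond differently, so analyze extracts after one, two and three washes, alongside phosphate-free controls. Clean rinses cannot show that surfaces are clean. Once selenite per cell levels off with organic peaks unchanged, rank by organic selenium divided by total extracted selenium.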